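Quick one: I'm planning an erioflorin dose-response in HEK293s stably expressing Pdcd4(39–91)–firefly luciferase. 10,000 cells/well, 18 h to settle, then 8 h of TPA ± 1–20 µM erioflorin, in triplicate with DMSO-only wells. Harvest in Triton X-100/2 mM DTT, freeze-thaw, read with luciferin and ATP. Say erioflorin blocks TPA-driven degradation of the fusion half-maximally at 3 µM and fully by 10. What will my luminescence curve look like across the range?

Let's draw the ideal curve first. TPA drives degradation of the fusion, so we start well below the DMSO wells. Erioflorin gives a little rescue at 1 µM, half at 3 µM and a plateau from 10 µM. That assumes light tracks degradation alone, which works for compounds that leave the enzyme, its synthesis and the cells untouched.

Does erioflorin qualify? It is a sesquiterpene lactone with an α-methylene-γ-lactone, a Michael acceptor that reacts with cysteines. Compounds of this class can inactivate firefly luciferase, deplete glutathione and impair gene expression and viability, often in the micromolar to tens-of-micromolar range. The DTT should quench leftover compound at lysis, and we supply fresh ATP, so interference during the read is a small worry. However, neither restores enzyme already alkylated or never made during those eight hours.

How much loss would matter? While rescue is climbing steeply, it can hide a modest loss. Beyond 10 µM we have no rescue left to gain, so even a 20% loss bends the curve downward. For a reactive lactone at 20 µM on sparse cells, that seems likely, although its size needs measuring. DMSO-only wells cannot reveal it.

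So we should expect a hump, with luminescence rising through 1–5 µM, peaking at roughly 5–10 µM and sagging toward 20 µM, even though degradation remains fully blocked. The peak may fall short of full rescue, pulling the apparent EC50 below 3 µM. To recover the true curve, we run the same doses with TPA on cells expressing a degron-mutant fusion or luciferase alone from the same promoter, and divide by that signal. We also check viability at eight hours and exclude overtly toxic doses from the fit.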